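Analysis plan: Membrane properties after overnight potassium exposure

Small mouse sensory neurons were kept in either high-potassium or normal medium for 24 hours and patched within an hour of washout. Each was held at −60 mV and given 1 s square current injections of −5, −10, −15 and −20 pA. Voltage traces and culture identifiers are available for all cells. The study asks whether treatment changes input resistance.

Use the square-step recordings as collected. For each cell, fit steady voltage change against injected current over the linear range, and take the slope as input resistance. A slope of 1 mV/pA equals 1 GΩ. Report the group difference with a confidence interval, accounting for culture preparation.

Steps can mislead when the outcome is firing, because their abrupt onset can outpace sodium channel inactivation and conceal a deficit that ramps would reveal. Every injection here is hyperpolarizing, and the outcome involves no spike initiation. No additional stimulus shape is needed.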